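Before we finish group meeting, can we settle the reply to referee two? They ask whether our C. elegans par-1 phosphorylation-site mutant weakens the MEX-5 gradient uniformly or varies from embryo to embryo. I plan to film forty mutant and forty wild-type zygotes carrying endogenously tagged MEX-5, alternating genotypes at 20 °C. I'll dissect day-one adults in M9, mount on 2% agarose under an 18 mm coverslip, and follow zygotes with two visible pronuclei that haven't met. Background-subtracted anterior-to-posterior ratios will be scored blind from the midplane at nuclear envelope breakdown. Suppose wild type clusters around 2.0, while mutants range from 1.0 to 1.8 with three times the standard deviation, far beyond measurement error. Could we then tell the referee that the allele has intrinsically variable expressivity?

The spread exceeds measurement error, so I accept that these embryos differ. Calling that intrinsic means excluding differences imposed by the preparation. Alternating genotypes at a fixed temperature handles drift, day-one mothers limit age effects, and blind scoring at nuclear envelope breakdown fixes the stage. The tag could sensitize MEX-5, but it is identical in every embryo, so it is not a variable exposure. M9 is not an ideal osmotic match for very young embryos, but by the time two pronuclei are visible the permeability barrier should be established, and I have no particular reason to think this allele breaks it.

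That leaves the pad and coverslip. They hold the embryo still, but they also flatten it, by an amount that depends on pad thickness, liquid volume, egg size and nearby carcasses. Compression changes cell geometry and cortical flow, and these embryos would experience it while PAR domains and the MEX-5 gradient are forming. Wild type usually tolerates this well. But does its tight cluster clear the mount? I don't think so, because robust polarity could absorb differences in squeezing that weakened PAR-1 regulation cannot. A uniformly sensitized mutant under uneven compression could give ratios from 1.0 to 1.8, just as an intrinsically variable one could. Alternation and blinding would not separate those readings, and neither would more embryos mounted the same way. The coverslip also restricts oxygen, though a few dissected embryos over this short interval are unlikely to run short.

I have no evidence that compression actually causes the spread. Still, it is a variable mechanical input acting on the very process being scored, and embryo-to-embryo variation is exactly what the referee is asking about. Removing it is cheap.

I'm therefore fairly confident that this result alone would not justify "intrinsically variable." I would film both genotypes without compression as well, using spacer beads larger than the typical 30 µm embryo width, say 45 µm, with everything else unchanged. If the excess mutant spread persists, we can make the claim. Until then, we can say only that the gradient is weaker and more variable in standard agarose mounts.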